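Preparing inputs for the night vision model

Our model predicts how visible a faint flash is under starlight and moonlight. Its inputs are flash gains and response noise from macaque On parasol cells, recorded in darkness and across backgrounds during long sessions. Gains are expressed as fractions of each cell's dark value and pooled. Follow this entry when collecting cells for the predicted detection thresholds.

Use only darkness recorded before any background as the denominator, and monitor stability in dim light.

1. Begin with several flash strengths in darkness, and report which one you normalize to, because dark gain is nonlinear.
2. Never substitute later dark blocks. Even nonbleaching exposure can raise them, lowering normalized gains and biasing predicted thresholds.
3. Repeat a fixed flash at 0.05 isomerizations per rod per second between backgrounds. Responses there are linear, so exclude stretches showing sustained shifts.
4. Keep ratios slightly above one, since gain peaks in very dim light.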